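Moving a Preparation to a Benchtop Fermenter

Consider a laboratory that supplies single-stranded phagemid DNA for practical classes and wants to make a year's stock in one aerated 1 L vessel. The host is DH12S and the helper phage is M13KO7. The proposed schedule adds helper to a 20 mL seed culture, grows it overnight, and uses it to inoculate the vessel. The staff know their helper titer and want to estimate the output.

A seed culture multiplies biomass, but it need not multiply particle production. In this system, output depends on how many cells were infected at the outset. The proposed run should thus be regarded as a 20 mL preparation at best, and dilution may eliminate its yield altogether. Production possibly fades as cells divide, although that explanation is unproven.

The correct order is to inoculate with uninfected cells and let the whole liter reach OD600 0.6. Adding helper at 0.05–0.1 sacrifices most of the attainable DNA. The dose in pfu is multiplicity × OD600 × 8 × 10⁸ × milliliters, or about 1.4 × 10¹² at a multiplicity of 3. Exceeding 3–5 brings no gain, because few cells remain uninfected. Allow 30 minutes without agitation and 90 minutes with it, then add kanamycin to 75 µg/mL. Aerate well overnight without adding medium.

Experience is not uniform across laboratories, and no safe dilution is established. Before committing the vessel, compare particle DNA from small diluted and undiluted cultures by electrophoresis.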